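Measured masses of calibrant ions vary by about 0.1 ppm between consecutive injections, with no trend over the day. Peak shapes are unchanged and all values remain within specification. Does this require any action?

No action is needed. Scatter of about 0.1 ppm with no trend, unchanged peak shapes and everything within specification is normal, and typically reflects small differences in ion population and peak centroiding between injections.

Carry on with your usual calibration schedule, and log today's values as a baseline. It would only be worth another look if the errors began moving steadily in one direction, jumped and stayed there, or approached your tolerance. In that case, check spray stability and ion load, then recalibrate.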